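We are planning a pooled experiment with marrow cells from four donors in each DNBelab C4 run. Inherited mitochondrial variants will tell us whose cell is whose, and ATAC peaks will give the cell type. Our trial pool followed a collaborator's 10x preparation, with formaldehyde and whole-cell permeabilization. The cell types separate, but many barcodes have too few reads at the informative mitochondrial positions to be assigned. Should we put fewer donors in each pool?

Keep the pool size for now and replace the fixative. Donor assignment depends on mitochondrial coverage in each cell, and on C4, formaldehyde can leave less than a fifth of fragments mitochondrial. Methanol can bring that to around half while also sharpening signal at transcription start sites. The suspected reason, still unproven, is that formaldehyde crosslinks impede PCR in the droplets, whereas methanol creates none.

Suspend washed, unfixed cells in 1 mL of prechilled absolute methanol and leave them on ice for 10 minutes. Pellet at 300 × g for 5 minutes at 4°C, rinse with 1 mL of cold PBS, and pellet again. Permeabilize for 10 minutes on ice in lysis buffer containing 0.1% NP-40 without Tween-20 or digitonin, then wash three times and tagment.

Support for this switch is narrow and yield depends on cell type, so compare one new pool with your trial at matched depth. Because stray mitochondrial DNA could confuse donor labels, also run a human–mouse mixture and look for less than 1% mitochondrial contamination.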